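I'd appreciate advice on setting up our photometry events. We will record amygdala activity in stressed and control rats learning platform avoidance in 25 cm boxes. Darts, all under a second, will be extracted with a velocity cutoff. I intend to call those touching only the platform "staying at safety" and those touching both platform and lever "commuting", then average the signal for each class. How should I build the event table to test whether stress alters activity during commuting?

Give the table two label columns, because your neural averages depend on which darts enter each class. With these rat darts, a further second of track at both ends can change labels enough to hide a large group difference in single-goal darts and expose others. A dart that touches only the platform while above your cutoff does not establish that the rat was staying there.

Fill one column with platform, lever, both or neither for the track from onset to offset. Fill the other using onset minus 1 s through offset plus 1 s. Keep the photometry aligned to the original onset, so that only class membership varies. Then compare stressed and control rats on class shares and neural signals, once for each column.

A dart that switches to "both" could be a fragment of a crossing, or a local movement near in time to a separate lever visit. Reserve "commuting" for events where the track or video shows one unbroken passage. Publish both sets of averages, and say which stress effects depend on the window.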